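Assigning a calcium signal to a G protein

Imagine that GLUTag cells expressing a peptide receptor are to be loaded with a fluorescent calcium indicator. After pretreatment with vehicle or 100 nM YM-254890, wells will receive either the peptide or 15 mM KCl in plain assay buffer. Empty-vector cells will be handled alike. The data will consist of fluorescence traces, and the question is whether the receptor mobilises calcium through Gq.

An inhibitor experiment can be read directly when the inhibitor leaves the rest of the assay working. In GLUTag cells, YM fails that condition when the readout is GLP-1 secretion driven by forskolin plus IBMX, because it suppresses that secretion whether or not a receptor has been introduced. The present experiment measures calcium and involves no forskolin/IBMX response. At 100 nM, YM robustly inhibits Gq-driven calcium flux while sparing the calcium rise caused by depolarisation, so the conventional analysis applies.

Subtract the resting fluorescence from each trace and measure the peak or the area under the curve. Compare receptor-expressing cells with empty-vector cells to establish that the peptide acts through the introduced receptor. Next, express the peptide response under YM as a percentage of the response under vehicle. Do the same for KCl, which shows that treated cells can still produce a calcium signal.

No change of design is called for. If YM removes the peptide response while the KCl response survives, conclude that the receptor's calcium signal depends on Gq.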